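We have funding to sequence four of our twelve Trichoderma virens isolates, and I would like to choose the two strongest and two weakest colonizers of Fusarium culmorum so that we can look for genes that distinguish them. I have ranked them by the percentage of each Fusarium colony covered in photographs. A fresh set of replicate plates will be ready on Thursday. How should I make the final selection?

First, rebuild the ranking from Trichoderma DNA in whole Fusarium colonies. An apparently weak isolate may grow densely or invade underneath, so coverage could send the wrong genomes for sequencing. On Thursday, collect everything inside each Fusarium boundary, including mycelium against the agar. Weigh and homogenize each harvest, and extract a known fraction. Run absolute qPCR with copy-number standards and Trichoderma-specific primers for a single-copy target. Correct for dilution and the fractions extracted and amplified. Choose the extremes by mean log10 copies per colony, checking that their separation exceeds the variation among plates.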